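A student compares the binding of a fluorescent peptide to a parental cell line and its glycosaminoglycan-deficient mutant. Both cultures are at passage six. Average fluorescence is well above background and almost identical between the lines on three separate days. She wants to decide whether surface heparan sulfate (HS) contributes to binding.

1. The usual inference is that HS plays no part, so why is that unsafe?

It assumes an HS-free mutant culture. Even at passage six, HS-producing cells may have taken over. With a fraction f binding like the parent, the observed mean difference equals (1 − f) times the true one. Averages hide these cells, and all three repeats used the same stock.

2. What should she measure before interpreting the result?

She should measure HS on individual cells when she assays binding. This means staining both lines with an antibody such as 10E4, gating live cells by flow cytometry, and comparing histograms with secondary-only controls. The positive share of the mutant estimates f.

3. How does the staining determine her next move?

A uniformly negative mutant and a positive parent let her report HS-independent binding under these conditions. A mixed mutant requires subcloning at 0.5–1 cell per well and staining roughly twenty confirmed single colonies. She then measures binding on ice to a positive and a negative clone, subtracts each unstained median, and takes the difference as the glycosaminoglycan-dependent component.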